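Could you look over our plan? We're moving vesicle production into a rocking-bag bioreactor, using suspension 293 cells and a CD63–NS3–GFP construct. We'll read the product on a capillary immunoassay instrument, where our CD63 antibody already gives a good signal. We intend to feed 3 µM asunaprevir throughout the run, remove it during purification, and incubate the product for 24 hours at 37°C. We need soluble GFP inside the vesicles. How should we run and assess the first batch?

The asunaprevir in your feed is what catches my eye, because it postpones cleavage to a stage when cleavage no longer happens appreciably. You would recover GFP still attached to CD63, and extending the incubation to 72 hours would not rescue it. Residual drug may play a part, but untreated vesicles stall too. Fortunately, active NS3 seems slow enough that some fusion is sorted before it cuts.

1. Transfect and run the bag at 37°C in serum-free medium with no inhibitor. This is the change that matters most.
2. Set up two side flasks. Treat one with 3 µM asunaprevir to locate the intact fusion. Express GFP without an anchor in the other, where passive loading should be negligible.
3. Collect at 48 hours. Use differential centrifugation, iodixanol flotation and a PBS wash at 4°C. Assay fresh or freeze at −80°C, with no warm hold.
4. Switch to a GFP antibody, since anti-CD63 cannot see released cargo. Run cells and vesicles within the instrument's linear range. Expect GFP with its remaining tags, and fusion roughly 60 kDa above it. Apparent masses can shift in capillaries, so trust the inhibited control.
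5. Divide the free peak area by the combined free and fusion areas. Also divide free area by particles loaded, because premature cutting can flatter the fraction while leaving vesicles nearly empty.
6. Treat aliquots with proteinase K, with and without detergent. Enclosed cargo should be lost only with detergent. GFP is fairly protease-resistant, so confirm that your conditions digest it.

If soluble GFP is scarce, adjust production or try a DnaB mini-intein modified for C-terminal cleavage, which also needs no maturation. Any delivery claim requires a separate assay.

The evidence is limited to Cre blots from one producer line, so compare treated and untreated small cultures before filling the bag.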